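I could easily mistake rising activity in mouse dentate neurons for learning. But a strongly expressed, slow calcium indicator itself raises their excitability, possibly by buffering calcium. Checks at the beginning and end can even miss the seizures in between.

Likewise, a fly neuron that repeatedly looks short may owe its shape to the driver line labelling it, which is possibly toxic. Adding brains from that line cannot settle the matter. In each case, the observer's tool contributes to the apparent biology.

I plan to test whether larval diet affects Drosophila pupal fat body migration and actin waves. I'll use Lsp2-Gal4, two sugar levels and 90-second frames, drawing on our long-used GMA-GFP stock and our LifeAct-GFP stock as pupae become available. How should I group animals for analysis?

I would be treating two labels on the working machinery as interchangeable, though each could disturb it differently. The reporter is my indicator or driver, and diet is my tempting explanation. GMA-GFP apparently reduces speed, so whichever diet gets more GMA pupae could look slower.

I won't pool them. I'll use LifeAct-GFP throughout, since speed isn't significantly changed by it here, unlike with GMA-GFP or Utrophin-GFP. GMA's effect comes without Utrophin's odd actin structures, so neither screening pictures nor long familiarity protects me. I'll check nuclear mCherry speeds with and without LifeAct-GFP on both diets, starting at 20 pupae per group, and analyse one mean per pupa.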